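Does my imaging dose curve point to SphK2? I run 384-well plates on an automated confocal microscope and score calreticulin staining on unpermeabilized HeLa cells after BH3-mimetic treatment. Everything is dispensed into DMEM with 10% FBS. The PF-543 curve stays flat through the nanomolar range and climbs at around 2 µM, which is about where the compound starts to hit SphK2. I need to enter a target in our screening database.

Leave the target unassigned for now. FBS delivers sphingosine-1-phosphate (S1P), so cells may keep receiving SphK1's product after you block the enzyme. Rinse and repeat in 5% delipidated FBS beside ordinary FBS, keeping the mimetics submaximal in each. Within each medium, divide staining with mimetics plus 100 nM PF-543 by staining with mimetics alone. Enhancement after delipidation supports SphK1 inhibition being enough in that medium. This masking explanation is still unproven, so check whether restoring albumin-bound S1P to your usual medium's level removes the gain.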